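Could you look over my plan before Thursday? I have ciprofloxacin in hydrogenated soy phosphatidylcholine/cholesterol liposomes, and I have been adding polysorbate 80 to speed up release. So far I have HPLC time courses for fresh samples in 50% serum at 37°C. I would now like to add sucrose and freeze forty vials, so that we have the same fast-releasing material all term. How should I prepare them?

Hold off, because polysorbate 80 agglomerates these liposomes on freezing, even with sucrose. Polysorbate 20 and Brij 30 tolerate freezing, but mainly add an initial burst. The trapped drug crystallizes and escapes at roughly half its unfrozen rate.

Since you want speed throughout, prepare unfrozen samples with 0.2–0.4% polysorbate 20 under hypotonic conditions.

If you must freeze, pilot 0.05–0.2% polysorbate 20 first, as the evidence is limited. Reject vials with deposits or growing cloudiness. Compare thawed and unfrozen samples using 100 × (R30 − R0)/(100 − R0), where R0 and R30 are percent free drug at zero and thirty minutes.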